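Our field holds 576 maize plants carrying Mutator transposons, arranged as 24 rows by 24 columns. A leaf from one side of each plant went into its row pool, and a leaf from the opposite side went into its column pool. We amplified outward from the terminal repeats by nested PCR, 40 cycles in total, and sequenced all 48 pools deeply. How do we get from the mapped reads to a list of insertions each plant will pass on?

The 40 cycles stand out, because they compound small differences between junctions. Model the reads from junction j in pool p as

reads ∝ depth(p) × template(j,p) × e(j)^n,

where e is relative efficiency per cycle and n is cycle number. Each junction has its own flank and repeat variant, hence its own e. Since 0.89^40 is about 0.01, one end can vanish while the other is plentiful. Requiring both ends, or heterozygote-like abundance, therefore rejects real insertions.

Now divide a junction's row count by its column count. The factor e(j)^n cancels, leaving depth and template. Germinal insertions supply template to both leaves, whereas somatic ones should supply only one. The method follows:

1. Shift reverse-read starts eight bases left for the nine-base duplication, and sum both ends, even if one is zero.
2. Remove depth by multiplying counts by mean pool total divided by that pool's total.
3. Call sites exceeding a low floor, set from unrelated pools, in exactly one row and one column.

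Cancellation is imperfect, so tolerate occasional tenfold differences. Confirm inheritance in progeny.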